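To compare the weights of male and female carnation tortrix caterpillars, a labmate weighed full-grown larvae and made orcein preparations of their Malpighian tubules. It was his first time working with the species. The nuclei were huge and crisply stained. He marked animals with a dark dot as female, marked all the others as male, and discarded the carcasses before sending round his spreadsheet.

His male group may contain females. The dot is W chromatin, which can dwindle as nuclei enlarge: female *Lobesia botrana* show it clearly in the third instar but may lack it in the fifth, however good the stain. Whether his species does this needs checking. He should relabel the negatives as undetermined and blindly score full-grown females identified by their ovaries. Only if those reliably show the dot can his male labels stand. Otherwise, he should weigh fresh larvae and sex each by its gonads during dissection.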